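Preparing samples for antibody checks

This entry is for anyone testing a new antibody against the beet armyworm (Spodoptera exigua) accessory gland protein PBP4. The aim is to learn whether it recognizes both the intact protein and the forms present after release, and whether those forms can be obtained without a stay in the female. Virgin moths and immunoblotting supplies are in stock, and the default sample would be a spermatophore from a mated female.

A dissected spermatophore has been exposed to the female throughout its formation, so it cannot show what happens without her. Use one that the male finishes externally.

1. Start more pairs than you need, because the proportion of males that will finish is not established.
2. Gently take away each female five minutes after coupling begins. This ends further contact with her.
3. Keep the male alive and under observation, since he goes on to complete the spermatophore outside her.
4. Collect it when he has finished, and extract it for immunoblotting. Expect cleaved PBP4, because cleavage proceeds without her continued presence. A male protease is the likely cause, although female secretions acquired during coupling could supply or activate the enzyme.
5. Extract accessory glands from virgin males in the same way. They supply the protein as it is before transfer, which the spermatophore cannot be assumed to do.

Test the antibody on both extracts, using the glands as your intact reference and the externally completed spermatophore as your processed sample.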